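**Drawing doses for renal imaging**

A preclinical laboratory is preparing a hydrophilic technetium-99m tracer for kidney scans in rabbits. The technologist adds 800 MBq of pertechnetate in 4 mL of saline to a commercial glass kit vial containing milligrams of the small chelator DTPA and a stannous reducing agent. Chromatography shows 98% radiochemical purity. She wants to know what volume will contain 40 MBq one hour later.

The ordinary concentration calculation applies. Severe losses to glass are a concern when a tracer consists of a few micrograms of peptide with hydrophobic residues, which can stick despite being hydrophilic overall. Silanized vials and modest carrier are then useful. DTPA, however, is a small polar chelator without such residues, and it is present in large excess, so the kit is used as supplied.

After one hour, the concentration is 200 MBq/mL × 0.89, or 178 MBq/mL. The technologist draws about 0.22 mL and checks the syringe in the dose calibrator as usual.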